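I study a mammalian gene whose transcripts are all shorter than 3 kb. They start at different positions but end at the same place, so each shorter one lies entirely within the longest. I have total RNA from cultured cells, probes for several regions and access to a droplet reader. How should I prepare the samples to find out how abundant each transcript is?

Make cDNA in a tube using SuperScript IV and a single gene-specific primer just beyond your most 3′ amplicon. Partition it with under 20% of droplets positive, and identify transcripts by which probes appear together. Routine hexamer priming would split long transcripts into apparent short ones.

Run RNA of known integrity first. Both one-step and two-step protocols can make whole molecules seem broken, and nobody knows why outcomes vary between labs. If you later test purified synthetic RNA at two regions, one-step with Poisson-corrected linkage can approach electrophoresis even near 9 kb.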